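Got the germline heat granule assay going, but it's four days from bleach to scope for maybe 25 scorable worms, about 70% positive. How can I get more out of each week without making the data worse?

Stagger your cohorts so that the four days overlap. Bleaching on Thursday, Friday and Monday gives you worms on Monday, Tuesday and Friday, each an independent replicate. Timed egg lays of two hours also work if bleaching is a chore. Grow them at 20°C, because speeding them up at 24°C can cost you most of the large granules in the gonad core.

A bleach should yield hundreds of worms, so find where you're losing them. If it's mounting, put 15 to 20 in a small drop on each pad. If it's microscope time, heat plates 20 minutes apart, image each at the same delay, and score blind later. Fixing lets you bank samples, provided the counts match live ones.

Keep the age, heat dose and unheated controls as they are, since 70% leaves room to see changes either way. Three batches of 25 tell you more than one of 75.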